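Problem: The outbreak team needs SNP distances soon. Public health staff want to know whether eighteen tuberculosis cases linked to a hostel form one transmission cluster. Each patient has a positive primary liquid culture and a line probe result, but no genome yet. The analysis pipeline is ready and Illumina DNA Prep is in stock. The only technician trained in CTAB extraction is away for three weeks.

Reliable distances require good coverage of every genome, because poorly covered positions can hide differences between patients. Solve the extraction first. Waiting for CTAB may be unnecessary if your line probe kit is GenoLyse. Its alkaline chemistry looks unsuitable for a library enzyme that needs double-stranded DNA, but after purification it can perform about as well as CTAB.

Try a few cultures first, including the weakest, and keep material in reserve.

1. Collect cells inactivated by your validated heat procedure. Remove foreign DNA with a saline wash and DNase.
2. Run the GenoLyse protocol, holding at 95°C for a full ten minutes.
3. Clear the lysate for ten minutes at 21,000 × g. Transfer 190 µL into 19 µL of 3 M sodium acetate, then add 1 mL of cold absolute ethanol.
4. Chill for an hour at −20°C and pellet for ten minutes at 4°C. Rinse in 70% ethanol, let the pellet dry, and take it up in 20 µL of water.
5. Purify on an equal volume of AMPure XP beads. Do not assume that crude lysate will work.
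6. Confirm that a mycobacterial target of around 600 bp amplifies. Then make libraries and check their concentration and size, since a few may fail despite a band.

Do not improvise with Xpert sample buffer. Its extracts can measure well yet fail both PCR and library preparation.

Allow for roughly 20× median depth per million 150-base reads. Mean depth cannot exceed read count times read length times mapped fraction, divided by 4.4 million bases. Inspect actual mapping and depth before processing the remaining cultures, and repeat weak samples before calculating distances.

This route has only modest evidence of feasibility, which does not establish variant-calling accuracy. Include a previously sequenced isolate and confirm that its calls agree before reporting any links between patients.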